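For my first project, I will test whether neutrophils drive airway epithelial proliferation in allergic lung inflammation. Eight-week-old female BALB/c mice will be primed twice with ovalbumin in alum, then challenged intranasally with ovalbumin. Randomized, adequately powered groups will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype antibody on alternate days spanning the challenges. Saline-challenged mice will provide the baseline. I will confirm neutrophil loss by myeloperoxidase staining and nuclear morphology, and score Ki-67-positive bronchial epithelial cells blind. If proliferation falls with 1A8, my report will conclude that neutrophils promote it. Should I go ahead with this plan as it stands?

The conclusion requires that the 1A8 and isotype groups differ in neutrophils and in nothing else that could independently drive epithelial proliferation. Randomization and blind scoring deal with allocation and observer bias, and the isotype matches the exposure to rat immunoglobulin. Because dosing spans the challenges, priming is unaffected. Incomplete depletion is possible, but the course is short and tissue neutrophils will be checked by a method that does not depend on Ly6G, which the injected antibody would mask.

The remaining question is what else 1A8 removes. It is more selective than anti-Gr-1, which also binds Ly6C on monocytes, but its reputation for specificity rests largely on cells at steady state. Ovalbumin with alum produces a strongly eosinophilic inflammation, and a subset of mouse eosinophils can express Ly6G under allergic, IL-5-rich conditions. How many would be depleted at this dose is uncertain. However, eosinophils usually far outnumber neutrophils in this model and release mediators that promote epithelial growth and remodeling, so even a partial loss could matter.

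If that happened, Ki-67 would fall with 1A8, myeloperoxidase staining would confirm neutrophil loss, and the result would look exactly as predicted even if neutrophils played no part. The isotype would not reveal the problem because it does not bind Ly6G, and saline-challenged mice lack the infiltrate. Counting eosinophils helps, although a decline could reflect either direct depletion or a real dependence on neutrophils, and stable totals could conceal loss of a small subset.

The plan therefore carries a real risk of crediting neutrophils with an eosinophil effect and should be amended before it starts. Lung eosinophils should be counted by flow cytometry as Siglec-F-positive, CD11c-low cells in both antibody groups, with their Ly6G expression assessed in the isotype group. If they are preserved and essentially Ly6G-negative, reduced proliferation reasonably supports a neutrophil role. Otherwise, the report should conclude only that anti-Ly6G treatment reduces proliferation.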